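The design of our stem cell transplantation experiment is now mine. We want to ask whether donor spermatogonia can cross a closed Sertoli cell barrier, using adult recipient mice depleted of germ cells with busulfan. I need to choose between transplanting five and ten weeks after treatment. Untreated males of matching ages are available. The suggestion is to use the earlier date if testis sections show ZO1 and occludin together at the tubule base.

Our conclusion depends on the barrier being closed on transplant day, and that stain can't establish it. Adult claudin-11-null mice show the same basal pairing, with leaky tubules and fragmented ZO1 in whole mounts. I don't know that busulfan does this, but if so, I could credit donor cells with crossing a barrier that was already open.

At each date I'll take a few treated and untreated males. One testis gives fresh-frozen 8 μm sections, dried for 30 minutes, fixed for 30 minutes in 95% ethanol on ice and for 1 minute in acetone. I'll stain ZO1 with occludin, JAM1 and claudin-3.

The other gives the surface view:

1. I'll remove the capsule, loosen the tubules in phosphate-buffered saline (PBS), digest for 5 minutes at room temperature with 1 mg/ml collagenase, and wash.
2. I'll fix at 4°C for 5 hours in 1% paraformaldehyde and 2 mM CaCl₂ in PBS, then wash.
3. Permeabilization takes 25 minutes in PBS with 0.25% Triton X-100 and 0.05% Tween 20, followed by washing.
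4. Blocking takes 1–2 hours in PBS with 5% bovine serum albumin, 10% fetal bovine serum and 0.1% Tween 20.
5. ZO1 antibody stays on overnight at 4°C and secondary for 1–2 hours, with washes after each.
6. I'll mount the tubules, project confocal stacks of the near wall and score outlines blind.

Broken controls send me back to the preparation. Breaks only in treated whole mounts rule out cross-sections for continuity, and I'd try wall-grazing sections of undigested tubules to exclude handling damage. If both views are abnormal, sections can screen. If both are normal, ZO1 is continuous.

Sealing needs separate fresh testes. I'll inject 10 mg/ml sulfo-NHS-LC-biotin in PBS with 2 mM CaCl₂ between the tubules, using 15 μl, or 10 μl for shrunken testes. After 30 minutes on ice, I'll fix, section and stain for biotin.

I'll transplant at the earliest date with continuous outlines and tracer held at the junctions. If neither qualifies, I'll change recipients.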